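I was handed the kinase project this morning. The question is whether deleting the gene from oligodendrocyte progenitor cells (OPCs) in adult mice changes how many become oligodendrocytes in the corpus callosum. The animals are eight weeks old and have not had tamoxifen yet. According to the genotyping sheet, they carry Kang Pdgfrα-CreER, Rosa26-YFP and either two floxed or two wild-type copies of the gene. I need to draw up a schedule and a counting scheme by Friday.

Most people would induce these mice and count the reporter-positive cells, so I should check whether anything argues against that.

The concern I remember with Kang arises when it is paired with Tau-mGFP. That cross can show GFP across the CNS, hiding individual cells even after a single dose. The evidence is slim, but with those mice I would trace using the Rivers Pdgfrα-CreERT2 line and confirm using Kang with EdU. My sheet says Rosa26-YFP, however, and Kang is specific with that reporter. Changing drivers would cost months and take me from recombining about nine in ten OPCs to about half. I will use the mice I have.

First, I will give both genotypes our standard tamoxifen course, with the usual vehicle-treated and Cre-negative controls.

Second, I will collect brains at day 7 for a baseline and at day 30 for fates, cutting sections at matched levels of the callosum.

Third, I will stain for YFP, PDGFRα and CC1. Dividing the number of cells positive for both YFP and PDGFRα by all PDGFRα-positive cells gives the labeled fraction of OPCs, which should match between genotypes before I compare anything else.

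Fourth, I will measure loss of the kinase in OPCs directly, because a recombined reporter does not prove that both copies of my gene are gone.

Fifth, I will count YFP-positive, CC1-positive cells blind to genotype, expressing them both as a density and as a share of all YFP-positive cells. I will record OPC density too, so that I do not mistake a loss of progenitors for a failure to differentiate.

Finally, I will compare genotypes with each mouse as one replicate. No new breeding is needed, and I can book the tamoxifen dosing now.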